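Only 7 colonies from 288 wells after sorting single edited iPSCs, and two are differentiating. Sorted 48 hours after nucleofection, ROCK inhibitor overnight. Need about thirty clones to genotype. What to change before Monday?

Most likely the cells were sorted before recovering from nucleofection, then lost survival support too soon. At five usable clones per 288 wells, you would need about 18 plates, so I would change the following, in this order.

1. Get CloneR2 or the CEPT cocktail, which generally support single cells better than Y-27632 alone. Put it in the collection plates and keep it on for the first three to four days. If neither arrives, use 10 µM Y-27632 for that period with half filtered conditioned medium and fresh FGF2.

2. Let the cells recover for five to seven days after nucleofection, even if that means missing Monday. If you need a transient fluorescent marker, bulk sort at 48 hours and clone a week later.

3. Make the sort gentler. Harvest at 50 to 70% confluence with Accutase after an hour in ROCK inhibitor, use a 100 µm or larger nozzle at about 20 psi or less, exclude dead cells and finish within 30 minutes. Check alignment by sorting droplets onto a plate lid.

4. Coat with laminin-521 at 5 to 10 µg/mL and sort into 100 µL of warm StemFlex or mTeSR Plus, ideally after a passage in that medium. Leave the plates for 48 to 72 hours, then top up without aspirating.

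Sort one plate of untransfected cells alongside. If only that plate does well, suspect nucleofection stress or a harmful edit. If both do badly, look at the sorter and culture conditions. Two differentiating colonies could simply reflect stress, but start from a culture with little visible differentiation.

Recovery of 15 to 30% is a reasonable target, although lines vary. Sort five plates, which would give about 48 colonies even at 10%.

As insurance, seed 500 to 1,000 cells in each of two 10 cm dishes for manual picking, and subclone any with mixed genotypes. Freeze the remaining pool and sequence a sample now, since the editing rate tells you whether thirty clones is enough.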